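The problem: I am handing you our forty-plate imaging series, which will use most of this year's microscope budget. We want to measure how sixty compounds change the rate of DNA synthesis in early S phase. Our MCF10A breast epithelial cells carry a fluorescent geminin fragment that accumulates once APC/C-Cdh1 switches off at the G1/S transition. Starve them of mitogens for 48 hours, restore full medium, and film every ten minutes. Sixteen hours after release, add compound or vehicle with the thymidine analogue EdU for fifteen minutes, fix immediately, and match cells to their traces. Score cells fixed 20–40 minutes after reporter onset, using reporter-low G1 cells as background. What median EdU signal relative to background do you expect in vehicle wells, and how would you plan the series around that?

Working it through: My first instinct is that these cells are in S phase and should be far brighter than G1. But the scored cells differ from background by reporter status, and I need that to mean a difference in replication. The reporter marks APC/C-Cdh1 inactivation, which is close to origin firing without being the same event.

Could sixteen hours be too early? From what I know of MCF10A, entry after starvation is broadly spread around then, so I should find cells, although a twenty-minute window captures few. Could compounds change who gets selected? Onset precedes addition by 5–25 minutes, so they cannot change the true onset. Fifteen minutes of EdU is also ample for established replication.

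That arithmetic exposes the harder issue, though. Labeling starts just 5–25 minutes after onset, with ten-minute timing resolution. Origins fire progressively, and cells returning from quiescence need not couple firing to APC/C inactivation as tightly as cycling cells do. If over half have barely begun, the median sits near background. A compound that delays firing would then also resemble one that slows synthesis.

Against that, fluorescent protein must accumulate and mature before I detect it, so visible onset trails the actual switch, plausibly by tens of minutes. That may carry many cells into S phase, but nothing stated establishes that it carries them through the initial ramp. Replicating across forty plates would not repair a misplaced window.

I expect a weak, heterogeneous vehicle signal, with a median perhaps one to three times background and a brighter tail. I am unsure of that number, but fairly confident that it will fall well below established S phase. Fortunately, the films date every onset, so older cells provide the calibration without any new reagent.

I will run one vehicle plate first and plot EdU against time since reporter onset. I will then fix the scoring window at the earliest interval in which nearly all cells were already replicating when the pulse began, provisionally 60–120 minutes after onset, and commit the remaining plates to that window.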